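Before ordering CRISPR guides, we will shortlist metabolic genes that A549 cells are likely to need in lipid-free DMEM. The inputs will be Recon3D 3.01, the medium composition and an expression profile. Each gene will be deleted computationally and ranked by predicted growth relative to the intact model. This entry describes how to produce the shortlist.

1. Restrict uptake to DMEM and oxygen, and close sinks and demands. The default triglyceride sink supplies lipid, which can make genes for lipid synthesis look dispensable.

2. Repair the baseline before deleting anything. The closed model cannot make its generic acyl groups, so growth is zero and knockout ratios are undefined. Add a reversible reaction turning one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, and make Rtotal, Rtotal2 and Rtotal3 interconvertible.

3. Check that all four donors, including your octadecadienoyl isomer, are producible, because the pool fails if any is missing.

4. Confirm growth on DMEM, and no ATP or carbon production with all uptake closed, since every score depends on this baseline.

5. Add expression limits only now. If growth vanishes, look for a zero SPTLC3 value, which blocks SERPT despite the repair, and resolve it before continuing.

6. Run the deletions and divide each growth rate by the intact value.

7. Order guides for the genes with the lowest ratios, marking hits that act through the pool as dependent on its assumed composition.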